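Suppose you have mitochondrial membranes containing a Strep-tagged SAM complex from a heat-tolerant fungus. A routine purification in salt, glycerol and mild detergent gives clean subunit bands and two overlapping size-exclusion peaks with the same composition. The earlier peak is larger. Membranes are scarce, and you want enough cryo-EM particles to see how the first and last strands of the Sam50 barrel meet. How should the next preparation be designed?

Begin with how the particles arise. The membrane holds every SAM complex in one orientation. Detergent removes that constraint, allowing exposed barrel edge strands to join in inverted dimers with open gates. This would explain an earlier peak with identical subunits, and it compromises the very strands you want to see.

If you purify N complexes and a fraction f of them are paired, only N(1 − f) are useful. Fractionation and classification can at best recover that number. With N limited, you must lower f.

Pairing becomes possible at extraction, so a suppressor should already be present then. Try 200 mM arginine. It probably weakens nonspecific contacts, although its mechanism and its ability to undo pairing are unsettled.

To find alternatives, heat purified protein with additives from 20 to 95 °C at 1 °C per minute, including buffer and water controls. Track aggregation, which reflects stickiness, along with unfolding. Neither measures f, so hits need testing in a purification, where less additive may suffice.

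This reasoning leads to the following procedure, performed cold with pH checked after arginine addition.

1. Bring membranes to about 10 mg/mL protein in 200 mM arginine, 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 10% glycerol and protease inhibitors. Then add 2% GDN and extract overnight.
2. Clarify and capture on Strep-Tactin. Continue the protection by washing in 200 mM arginine, 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.02% GDN.
3. Release the protein with 2.5 mM desthiobiotin in wash buffer.
4. Leave arginine out for size exclusion, using 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN, and concentrate to 5–6 mg/mL.

The argument does not guarantee that f stays low after arginine is removed. Estimate it by blue-native PAGE of final concentrates prepared with and without the additive, and take the lowest dose giving mostly monomers. Confirm the subunits by SDS-PAGE, and expect some remaining pairs in class averages.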